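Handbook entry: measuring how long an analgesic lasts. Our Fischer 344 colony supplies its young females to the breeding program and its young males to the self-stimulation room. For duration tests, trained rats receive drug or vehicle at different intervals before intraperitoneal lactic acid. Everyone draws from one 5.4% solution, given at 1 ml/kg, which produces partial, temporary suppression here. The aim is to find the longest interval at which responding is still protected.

A hurried audit might wrongly discard these results for using one acid strength. That matters in mixed-sex cohorts, where females may need only a third as much and, on limited evidence, recover poorly from 5.4%. Only males enter this room, so keep the common solution.

1. Fit sigmoid curves until maximal rate (Rmax) and half-maximal frequency (EF50) stay within 15% of their means for five sessions, because drift can imitate drug effects.
2. Counterbalance treatments and intervals, so that order cannot masquerade as duration.
3. Score Rmax before minus after and log EF50 after minus before, because acid can both lower and shift the curve.
4. Check that vehicle-treated rats still show partial suppression, because sensitivity findings differ across laboratories.
5. Require each rat's original baseline before reuse, since same-day differences conceal carryover.
6. Compare drug with vehicle at each interval using repeated measures, because rats serve as their own controls.
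7. Report the longest protective interval with sex and concentration, because efficacy depends on stimulus strength.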